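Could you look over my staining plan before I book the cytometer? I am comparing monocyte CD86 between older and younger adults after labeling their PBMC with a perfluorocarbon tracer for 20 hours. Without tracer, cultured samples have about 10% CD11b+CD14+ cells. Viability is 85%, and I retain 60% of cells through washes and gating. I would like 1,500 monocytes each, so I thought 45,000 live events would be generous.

Raise your budget to 300,000 live events for each labeled sample. This treatment can lower the measured monocyte share roughly 8- to 17-fold, which would overwhelm your threefold cushion. It can happen with unchanged viability, even when you scrape ultra-low-attachment flasks.

The calculation is target / (unlabeled fraction × 0.05), or 1,500 / 0.005. After allowing for your viability and retention, stain about 600,000 cells. Use the monocyte gate as the stopping gate.

Before committing the cohort, culture cells with and without tracer from several people in each age group. The 0.05 is only a starting estimate from limited data. Replace it with a number slightly under the smallest ratio of labeled to unlabeled frequency you find.

Track absolute monocyte yields too, and include CD33 with HLA-DR to find any monocytes that have become CD14-dim. Examine the emptied flasks for attached cells. If monocytes are physically missing, a longer acquisition will sharpen your CD86 estimate, but that estimate may describe an unrepresentative remnant.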